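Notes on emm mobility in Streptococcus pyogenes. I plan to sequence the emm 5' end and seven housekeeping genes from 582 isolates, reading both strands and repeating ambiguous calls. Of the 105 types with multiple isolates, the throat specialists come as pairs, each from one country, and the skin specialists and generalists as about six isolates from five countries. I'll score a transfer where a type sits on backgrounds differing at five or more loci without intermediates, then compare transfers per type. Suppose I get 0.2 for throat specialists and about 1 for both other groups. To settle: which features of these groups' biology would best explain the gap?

The groups have very different opportunities to reveal a transfer. A pair of isolates can show at most one, whereas six can show up to five. Dividing by those opportunities gives 0.2/1 for throat specialists and roughly 1/5 for the others, which is the same figure. That correction is crude, since discoveries level off with deeper sampling, but it shows that sampling alone could produce the whole fivefold gap. Geography pushes the same way, because two isolates from one country are likely to belong to one circulating clone, while five countries offer more chances to meet unrelated backgrounds. Accurate sequencing fixes neither problem.

There is therefore no biological gap to explain yet. I will repeatedly subsample the skin specialists and generalists to same-country pairs, where available, and rescore them. Better still, I will add throat isolates until numbers and geographic spread match. The eventual rates may or may not differ, and explanations such as more frequent mixed infection on skin are worth pursuing only if a gap survives matched sampling.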